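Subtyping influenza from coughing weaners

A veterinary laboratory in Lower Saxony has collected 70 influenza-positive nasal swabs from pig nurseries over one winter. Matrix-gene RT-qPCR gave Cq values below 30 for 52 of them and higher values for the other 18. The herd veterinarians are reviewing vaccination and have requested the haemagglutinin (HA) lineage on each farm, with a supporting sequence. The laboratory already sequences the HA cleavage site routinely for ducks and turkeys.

Amplify these swabs with a mixture of four primer pairs, one each for avian-like H1, human-like H1, pandemic H1 and H3. The universal pair that serves well for poultry may leave most pig swabs untyped, including those rich in virus, probably because it fits swine lineages badly.

Base each pair on its own alignment of recent regional sequences. Flank the cleavage site to give roughly 180–230 bases, allow few degenerate positions, and relocate any primer whose 3′ end matches poorly. Use 0.2 µM of each primer in a 45-cycle one-step RT-PCR, annealing at 55°C. Gel-purify the bands, sequence them and compare them with lineage references.

Plan on recovering about nine tenths of the stronger group and a sixth of the weaker, or around 50 sequences. These fractions rest on little evidence, so revise them after trying known positives of all four lineages. When a strong swab gives no band, amplify another segment. Success there should send you back to the alignment. Weak swabs are better served by lineage-specific RT-qPCR, although it supplies only a label.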